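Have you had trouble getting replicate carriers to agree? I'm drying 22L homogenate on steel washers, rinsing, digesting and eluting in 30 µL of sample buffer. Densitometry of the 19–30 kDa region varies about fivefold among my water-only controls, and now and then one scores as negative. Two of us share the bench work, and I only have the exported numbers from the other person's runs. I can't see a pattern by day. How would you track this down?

My best bet is uneven loss during rinsing or elution, since water controls retain a loosely attached film.

1. Rinsing may lift flakes. Standardise drying (overnight), rinse volume and agitation.
2. Your 30 µL may not cover the washer. Try 60–100 µL at 95–100 °C for ten minutes, and keep the digest liquid, since PK releases PrP into it.
3. Homogenate may settle or escape through the hole. Mix between spots and discard runoffs.
4. Blotting or analysis may differ. Sort the numbers by operator, and get the raw images to check transfer and background subtraction. Your window may also miss signal, since PrP digested on steel can stay unshifted at 25–35 kDa. If yours does, and PK clears matched uninfected washers, measure 19–35 kDa.

To separate these, each run three rinsed washers, three unrinsed and three liquid aliquots on shared blots. Scatter only after rinsing implicates rinsing, in both washer sets suggests coating or recovery, and everywhere suggests pipetting, digestion or blotting. Meanwhile, treat runs with negative water controls as invalid.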